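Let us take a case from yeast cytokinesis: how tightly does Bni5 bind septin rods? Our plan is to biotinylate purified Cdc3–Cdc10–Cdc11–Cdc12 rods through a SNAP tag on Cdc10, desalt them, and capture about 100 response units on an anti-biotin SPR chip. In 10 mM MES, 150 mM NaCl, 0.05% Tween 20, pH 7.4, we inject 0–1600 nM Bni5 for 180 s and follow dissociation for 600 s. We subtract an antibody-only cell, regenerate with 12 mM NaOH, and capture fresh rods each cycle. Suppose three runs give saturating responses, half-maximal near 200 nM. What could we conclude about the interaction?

The obvious reading is that Bni5 binds septin rods saturably, with an apparent dissociation constant of about 200 nM. Our highest concentration is eight times that value, enough for roughly 90% occupancy of a simple site, and the reference cell removes bulk refractive index changes and binding to the antibody surface.

We might wonder whether rods held only through Cdc10 lose their outer subunits under flow, leaving us measuring binding to fragments. For that to change the answer, the rods would have to fall apart substantially within minutes, and the remnants would have to bind Bni5 with a different affinity. Neither is likely. Yeast septin rods hold together through hours of purification and at salt concentrations well above 150 mM, and our buffer is mild. Each cycle also begins with fresh rods, so neither slow decay nor damage from NaOH accumulates across the concentration series. Moreover, Bni5 binds chiefly through Cdc11, the terminal subunit. Losing some Cdc11 would mainly remove sites, lowering the maximum response while leaving the half-maximal concentration about the same. Tethering at the center actually helps by leaving the ends accessible.

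The straightforward reading therefore holds. We conclude that Bni5 binds the rods directly and reproducibly, with moderately high affinity, and we report an apparent dissociation constant of about 200 nM under these conditions.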